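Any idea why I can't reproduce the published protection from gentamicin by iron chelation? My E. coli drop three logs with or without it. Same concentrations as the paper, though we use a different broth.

The broth is the likeliest explanation, since it affects both how much iron the chelator must bind and how much gentamicin gets in.

1. Your broth may contain too much iron for the published chelator dose. Titrate it, for example 0.1 to 1 mM for dipyridyl, and use the highest concentration that only modestly slows growth.
2. Gentamicin may be more potent in your medium, overwhelming any protection. Low magnesium and calcium, low salt and higher pH all increase its activity. Measure your MIC and try two, four and eight times that.
3. The timing may differ. Add the chelator 15 to 30 minutes before the drug, at an OD600 near 0.2, and sample at 0, 30, 60, 120 and 180 minutes, because a single endpoint can miss delayed killing.

The quickest test is to run both broths side by side from one starter culture, with fresh chelator and matched aeration. Include untreated and chelator-only controls, and wash samples before plating to remove gentamicin. If protection appears only in their broth, use that or titrate as above.

If neither works, request the authors' strain and exact protocol. Should protection return, check that added iron reverses it, and bear in mind that iron limitation can reduce aminoglycoside uptake, so protection alone does not demonstrate ROS involvement.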